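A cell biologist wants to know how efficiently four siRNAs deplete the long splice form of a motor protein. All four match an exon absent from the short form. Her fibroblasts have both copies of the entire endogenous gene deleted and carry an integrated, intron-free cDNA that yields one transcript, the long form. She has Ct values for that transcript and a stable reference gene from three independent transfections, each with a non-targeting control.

The calculation follows from which RNAs the cells can make. In cells expressing several isoforms, an siRNA aimed at one often pushes the others up or down, usually by less than it changes the target. Each isoform must then be measured for each siRNA. Here the endogenous gene is gone and the cDNA supplies a single transcript. There is no short form to respond, so ordinary relative quantification is sufficient.

Begin with amplification. If a reaction starts with N template copies and doubles them each cycle, it reaches a fixed threshold K when N × 2^Ct = K. The starting amount is therefore proportional to 2^(−Ct). This requires efficiency close to 100%, which a dilution series can confirm for both primer pairs.

Next, remove differences in input. Dividing the target amount by the reference amount cancels variation in how much cDNA entered the reaction. Division of these powers amounts to subtraction of their exponents, so define ΔCt = Ct(target) − Ct(reference).

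Then compare treatments. Within each transfection, calculate ΔΔCt = ΔCt(siRNA) − ΔCt(non-targeting control). The threshold constants cancel, leaving the remaining fraction T = 2^(−ΔΔCt). Percentage knockdown is 100 × (1 − T). For example, a ΔΔCt of 3 would mean that one eighth remains, a knockdown of 87.5%.

Finally, combine the repeats. Average the three ΔΔCt values for each siRNA, convert that mean to T, and show the individual transfections so that their spread is visible. Keep the four siRNAs separate, because their potencies may differ considerably.

Since the long form makes up all of this gene's RNA in these fibroblasts, an assay in a normally shared exon would simply estimate T again. She can rank the siRNAs using the data she already has.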